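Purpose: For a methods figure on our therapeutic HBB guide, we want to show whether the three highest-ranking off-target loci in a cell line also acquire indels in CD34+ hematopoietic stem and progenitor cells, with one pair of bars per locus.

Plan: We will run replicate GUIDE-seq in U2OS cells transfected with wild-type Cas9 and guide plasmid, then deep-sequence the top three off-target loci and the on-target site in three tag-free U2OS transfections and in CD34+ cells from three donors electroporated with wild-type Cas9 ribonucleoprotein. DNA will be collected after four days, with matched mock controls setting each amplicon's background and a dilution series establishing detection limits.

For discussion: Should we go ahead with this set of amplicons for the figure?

We are choosing sites in one setting and testing them in a rather different one. Plasmid expression in U2OS keeps Cas9 around for days, whereas ribonucleoprotein gives CD34+ cells a short pulse, and the two cell types differ in chromatin and repair. The ranking could change, and a donor variant could create a site that U2OS lacks. That would matter if we were claiming to have found every important off-target in stem cells. Our figure asks only whether the top three from the cell line also acquire indels there, so those three are the right loci by definition.

GUIDE-seq counts reflect tag capture, which need not track indel frequency closely. However, we use them only to choose the sites. The U2OS bars will come from separate, tag-free transfections, so both bars in each pair measure the same thing with the same amplicon. Both arms also use wild-type Cas9, which removes enzyme fidelity as an explanation for any gap.

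The result most open to misreading would be an empty CD34+ bar. Failed delivery would show up at the on-target site, and the dilution series tells us how small a signal we could have seen. Four days should be enough for most breaks from a ribonucleoprotein pulse to be repaired. In the other direction, an inherited indel or a PCR error in a repetitive stretch could look like editing, but it should appear in the matched mock too.

We should expect lower off-target editing in the CD34+ cells, and we won't be able to say how much of the drop comes from delivery and how much from cell type. We don't need to separate those to show whether the sites carry over from the discovery system to the therapeutic one. Even three results below the detection limit would answer that question, given good editing at HBB and clear indels at those loci in U2OS.

We can be confident that the design supports the figure we have described, so we should go ahead with the three off-target amplicons and the on-target site as planned.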